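The rotating rod is meant to measure motor recovery in rats with spinal injuries. From my reading, it also requires willingness: many trained rats simply don't try, and scoring them as zero understates ability and narrows group differences. So a zero can mean that only a test's second, unstated requirement went unmet.

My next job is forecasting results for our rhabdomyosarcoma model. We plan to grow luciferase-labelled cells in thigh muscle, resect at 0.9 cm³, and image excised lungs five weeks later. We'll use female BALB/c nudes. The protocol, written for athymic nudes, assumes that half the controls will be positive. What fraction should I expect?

Spread is my equivalent of ability, and sufficient growth my equivalent of willingness. Small deposits would score zero, making the line look barely metastatic. I can't watch a lung refuse, though, so I need another measurement.

Ewing sarcoma can give luminescent lungs in athymic nudes and none in BALB/c nudes, despite about 60% histological incidence, probably because it grows more slowly there. Other labs' results are mixed, and for my tumour this is only a suspicion. I can't promise half, or any, by imaging.

I'll pilot ten untreated mice per strain, image and fix all lungs, and record incidence and lesion size separately on evenly spaced sections. Histology will be the endpoint and set group sizes unless imaging proves to catch the same lungs.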